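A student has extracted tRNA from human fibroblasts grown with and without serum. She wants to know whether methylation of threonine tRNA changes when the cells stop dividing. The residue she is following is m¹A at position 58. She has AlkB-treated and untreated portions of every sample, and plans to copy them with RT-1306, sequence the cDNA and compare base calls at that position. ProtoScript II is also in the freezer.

Begin with what happens to each molecule. Let f be the methylated fraction, b the probability that the enzyme passes the methylated base, and m the probability of a mismatch when it does. If unmethylated molecules are copied cleanly, the mismatch rate among read-through products is

r = fbm / (1 − f + fb).

A useful enzyme therefore needs high b and high m, and both depend on the modification being copied. This causes trouble when a ranking from m¹A is carried over to m³C, where ProtoScript II reads through and misincorporates well despite its M-MuLV ancestry.

Here the residue is m¹A, the very base for which RT-1306 was evolved. No ranking is being transferred, and she should use RT-1306 as planned.

At position 58, she should divide non-A calls by coverage, then confirm that AlkB lowers the signal by calculating 1 − (treated rate / untreated rate). With reaction conditions fixed, r rises with f, so comparing replicate cultures gives the direction of change. Recovering f itself requires calibration.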